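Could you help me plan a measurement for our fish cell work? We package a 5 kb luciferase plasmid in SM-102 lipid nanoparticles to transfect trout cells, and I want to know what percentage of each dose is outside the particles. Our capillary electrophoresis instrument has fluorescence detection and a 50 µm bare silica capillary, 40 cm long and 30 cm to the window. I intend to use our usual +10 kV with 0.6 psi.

Plan on reversing the polarity. At your usual settings, free plasmid can run under the main particle peak and go unnoticed. Both the overlap and its remedy have been seen only qualitatively, with one plasmid of about 3 kb in ALC-0315 particles, so your size and lipid need testing.

1. Prepare 25 mM Tris at pH 8.0 with 1:10,000 SYBR Green as the running buffer. Stain samples with 10% v/v of 1:100 SYBR Green.

2. Suppress electroosmotic flow with a dynamic neutral coating and run at −10 kV with 0.6 psi. Look for free DNA ahead of the particles, and expect to lose resolution among particle subpopulations and DNA variants.

3. Spike one aliquot with plasmid. Disrupt another with propanol at 10–50% v/v for 10 minutes at room temperature. Both should enlarge the early peak where plasmid alone runs. That locates free DNA without excluding DNA–lipid complexes in the same peak.

4. Since quantitative accuracy is unproven, run plasmid alone, intact particles and particles with two known spikes in both the coated, reversed mode and your usual mode. A mode passes if a separate peak grows by the expected amounts.

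5. In a passing mode, try measuring intact and fully disrupted aliquots, each against matrix-matched standards. After correcting for dilution, percent free DNA is 100 × free concentration in the intact aliquot ÷ total concentration in the disrupted aliquot. Avoid raw area shares, because fluorescence rises when particles are broken open.

Why would bare DNA travel with a whole particle? Their electrophoretic mobilities are similar, and the likely explanation is that they occupy different streamlines in the pressure-driven flow and end up at similar overall speeds.

Report percentages from a mode that passes. If neither does, adjust the voltage-to-pressure ratio and recheck, or use an independent assay for your trout doses.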